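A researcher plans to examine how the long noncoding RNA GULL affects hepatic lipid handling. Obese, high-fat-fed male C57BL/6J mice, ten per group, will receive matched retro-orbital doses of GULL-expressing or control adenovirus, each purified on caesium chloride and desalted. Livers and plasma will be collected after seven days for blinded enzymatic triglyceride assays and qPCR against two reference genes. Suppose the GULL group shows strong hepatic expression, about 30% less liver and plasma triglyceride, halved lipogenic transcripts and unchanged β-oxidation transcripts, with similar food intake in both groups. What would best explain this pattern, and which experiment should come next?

Intravenous adenovirus mainly transduces the liver, giving strong expression within days that typically lasts a few weeks. The vector also provokes inflammation, which can alter lipid metabolism, but both groups receive matched doses of identically purified virus and so share that response. Day seven falls within the expression window, as the qPCR confirms. The difference between groups can therefore reasonably be attributed to GULL.

The best explanation is that GULL suppresses hepatic de novo lipogenesis, perhaps through SREBP-1c or ChREBP, leaving less triglyceride to store and to export in VLDL. Similar food intake argues against reduced feeding, and unchanged β-oxidation transcripts give no indication of increased fat burning. Blocked export alone would lower plasma triglyceride while raising it in the liver.

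Because transcripts indicate capacity for synthesis, the next experiment should measure the actual flux. Repeat the comparison with deuterated water and quantify label in liver triglyceride palmitate by mass spectrometry, normalised to body water enrichment. Less newly synthesised palmitate in GULL mice would confirm reduced lipogenesis.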